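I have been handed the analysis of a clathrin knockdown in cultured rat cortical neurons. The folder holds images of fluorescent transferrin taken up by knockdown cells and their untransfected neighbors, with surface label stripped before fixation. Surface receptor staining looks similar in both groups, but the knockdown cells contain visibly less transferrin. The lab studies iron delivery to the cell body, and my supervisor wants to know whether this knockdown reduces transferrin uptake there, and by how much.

A hasty report on a clathrin knockdown can wrongly treat blocked transferrin uptake as proof that every process needing clathrin has been disabled. That matters when someone sees normal synaptic vesicle retrieval and calls it independent. Retrieval can run almost normally on a quarter of the protein and then collapse near an eighth, warm or cool. For that question I would need each process plotted against measured residual clathrin. Labs disagree about retrieval, so I would also have to check those levels in our own cells.

But my question is about transferrin uptake itself. I have measured the process we care about, and it is not standing in for anything else. The ordinary comparison will do.

I will outline the cell bodies, subtract background, and divide the mean signal in knockdown cells by the mean in their neighbors. The percentage reduction is 100 × (1 − that ratio). I will calculate it for each independent culture and report the average with its uncertainty. I need no extra depletion series to say how much this knockdown reduces uptake.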